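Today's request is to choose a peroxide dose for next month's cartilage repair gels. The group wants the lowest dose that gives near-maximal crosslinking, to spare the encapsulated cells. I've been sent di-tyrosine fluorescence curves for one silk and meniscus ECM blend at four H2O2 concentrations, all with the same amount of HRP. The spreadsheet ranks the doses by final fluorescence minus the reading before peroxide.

That ranking could make me underdose. With HRP present, peroxide lowers ECM's background for around ten minutes, and higher doses remove more, so the response could appear to saturate early. A peroxide-free blank wouldn't reveal this.

At every dose, I'll run ECM alone and silk alone with both reagents. I'll zero ECM at its trough, add its subsequent rise to silk's gain, and check the blend against that sum, which it needn't match. The loss inside blends is unknown, so if adding back ECM's drop changes the winning dose, my choice remains unresolved.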